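Can less sample give a better result?

In sheep, DNA extracts from nasal swabs can test negative for a mycoplasma when used neat, yet positive when diluted tenfold. Dilution relieves inhibition of the PCR, possibly caused by background DNA, by enough to outweigh the loss of target.

In rapid Nanopore sequencing, adding extra DNA extract to meet the recommended input can worsen the library. One commercial elution buffer reportedly hinders the reaction, perhaps through its sodium azide, so users limit the volume or exchange the buffer.

Both times, raising the dose of target also raises the dose of something that opposes its detection.

**Exercise**

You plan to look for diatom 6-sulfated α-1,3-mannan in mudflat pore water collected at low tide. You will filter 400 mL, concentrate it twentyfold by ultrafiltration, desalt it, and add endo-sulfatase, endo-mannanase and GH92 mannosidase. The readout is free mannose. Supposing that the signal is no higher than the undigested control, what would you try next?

**Solution**

Concentrating harder is tempting, but the membrane keeps all large molecules. The other pore-water polymers correspond to the swab material and the elution buffer, and the digest to the inhibited reaction. You might get another blank and wrongly decide that the mud holds no mannan.

For pore water this needs testing. In diatom exudate, however, active enzymes can fail completely until after anion exchange, possibly owing to other sulfated glycans. Dilution is not an established fix. Record the first result as inconclusive.

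Next, correct the readout. The three enzymes release mainly mannose-6-sulfate, so add an exo-acting sulfatase or measure reducing sugars. Then separate the sample by anion exchange, with steps up to 2.5 M NaCl, locate mannose-rich fractions by acid hydrolysis, and desalt them. Spike pure mannan into concentrate, purified fraction and buffer. If purification removes an inhibitor, the signal gain should be poor in the concentrate and match buffer in the fraction.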